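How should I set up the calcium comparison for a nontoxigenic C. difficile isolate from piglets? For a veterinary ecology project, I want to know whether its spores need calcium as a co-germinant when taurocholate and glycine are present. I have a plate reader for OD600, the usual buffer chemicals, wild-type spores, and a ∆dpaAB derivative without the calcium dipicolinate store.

Put the ∆dpaAB spores in ordinary buffer with taurocholate and glycine, skip any chelator, and call that "no added calcium." Wild-type spores would release calcium and stimulate one another.

It is tempting to add EGTA for a cleaner zero. However, 630∆erm spores germinate in vitro without added calcium, even without their store, while EGTA inhibition sets in at a mere 2–10 µM. Chelation disturbs everything that uses trace calcium, so it can't answer a co-germinant question. The block isn't established for your isolate, so test it in its own wells. Find the lowest EGTA dose that largely stops germination, then compare no addition, that dose, equimolar CaCl2, and the two together.

Start from the conditions that work for 630∆erm: 50 mM HEPES, 100 mM NaCl, pH 7.5, 37°C, 0.2% taurocholate and 50 mM glycine. Its store-free spores lose only 10–15% of their OD600 in an hour, so include nongerminating ∆cspC spores for settling and confirm a small drop by time-lapse microscopy. If your mutant germinates in ordinary buffer, report that it needs neither added calcium nor its store.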